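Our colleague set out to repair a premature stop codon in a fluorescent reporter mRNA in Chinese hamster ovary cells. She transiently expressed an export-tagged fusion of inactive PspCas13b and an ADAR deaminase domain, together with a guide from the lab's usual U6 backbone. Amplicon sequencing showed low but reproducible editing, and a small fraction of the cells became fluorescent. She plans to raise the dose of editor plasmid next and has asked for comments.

The customary pairing of U6 guides with exported Cas13b leaves most guide in the nucleus, apart from the editor, and extra protein will not correct that. She should make capped, exported guides instead. The construct needs the human U1 promoter, a +1 adenosine, her guide in place of the whole snRNA (no Sm site or stem-loop 4), the native downstream region and the 3′ box. Editing may rise severalfold with the same fusion. Because the evidence is from human lines, she should compare both cassettes in hamster cells with matched non-targeting controls.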